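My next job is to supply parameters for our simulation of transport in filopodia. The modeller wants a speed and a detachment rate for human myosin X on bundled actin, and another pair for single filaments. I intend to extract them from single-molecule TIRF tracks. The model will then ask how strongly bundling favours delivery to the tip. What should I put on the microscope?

The answer rests on the contrast between tracks, so the construct matters most. I could reach for a zippered dimer, assuming that an autoinhibited motor with a micromolar dimerization Kd will never run. Yet full-length myosin X does run, without added cargo. The zippered 1–938 construct matches its speed and run length well on bundles but less closely on single filaments, which could distort the very contrast we want.

I will use full-length protein with N-terminal mWasabi, co-expressed with calmodulin in insect cells. Right before each loading, I will take it from about 10 µM to 7 nM in buffer with 0.5 µM calmodulin. The conditions will be 1 mM ATP, 50 mM KCl, pH 7.0 and 30 °C.

For each track type, I can estimate the detachment rate as mean speed divided by mean run length, allowing for bleaching. I expect bundles to give about double the speed and more than double the distance.

This behaviour is unproven at physiological salt, so the buffer conditions will accompany the numbers. The model will get its starting parameters from the full-length motor.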